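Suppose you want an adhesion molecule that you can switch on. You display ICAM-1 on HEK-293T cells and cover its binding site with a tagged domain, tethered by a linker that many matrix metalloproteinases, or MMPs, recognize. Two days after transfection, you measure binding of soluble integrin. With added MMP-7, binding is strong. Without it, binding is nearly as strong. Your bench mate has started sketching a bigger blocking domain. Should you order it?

Not yet, because your protein has spent two days among proteases. HEK-293T makes MMP-2 and MMP-11, plus membrane-anchored MMP-15, -16 and -17. These cells can switch on nearly all of your construct themselves.

So swap in an equally long linker for 3C protease, which they lack. If that version also binds without enzyme, improve the mask. If it stays quiet, suspect the host, and blot the undigested MMP version for a smaller band that has lost its tag.

Couldn't you just add marimastat? It lowers background, but expect some activity to survive. For complete masking, remove all five genes. Electroporate Cas9 with three guides per gene, sort single cells, and sequence every locus. Budget at least several weeks, and confirm that your clone makes unmasked ICAM-1 normally.

The evidence here is narrow, we don't know which deletions are essential, and other labs report mixed results. Test it yourself: after correcting for expression, background should match the 3C version, and MMP-7 should restore roughly unmasked binding.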